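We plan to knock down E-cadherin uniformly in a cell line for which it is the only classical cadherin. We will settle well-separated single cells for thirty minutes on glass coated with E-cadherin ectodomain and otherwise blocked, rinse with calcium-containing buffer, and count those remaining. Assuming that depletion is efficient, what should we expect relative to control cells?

Depleting an adhesion protein from a whole population sometimes reveals surprisingly little. In the fly retina, cells can swap neighbors normally after uniform loss yet fail when only certain cells are affected, probably because competing junctions stay balanced in the first case. There you would need mosaics scored by cell position.

That masking requires junctions to compete, and your isolated cells have no neighbors. Each holds on to the glass against a rinse whose force is unaffected by the knockdown.

Expect fewer depleted cells to remain. Run the uniform knockdown as planned, rinse all wells identically, and compare the fraction of seeded cells retained with that in the controls.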